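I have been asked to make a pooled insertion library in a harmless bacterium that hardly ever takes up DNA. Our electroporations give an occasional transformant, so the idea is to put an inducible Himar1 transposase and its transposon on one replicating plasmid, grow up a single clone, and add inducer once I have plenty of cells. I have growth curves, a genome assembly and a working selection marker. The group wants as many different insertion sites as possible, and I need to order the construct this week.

My instinct is to order C9 (Q131R plus E137K), with roughly 50 times wild-type activity in E. coli. But the clone must survive expansion, and switches leak. Early excision can destroy the plasmid, and early insertion can hit essential genes. Losing a fraction p each generation leaves (1 − p)^g after g generations. I can compensate for a slower enzyme by inducing more cells, provided I still have cells. So I want the most active enzyme this host can carry for the whole job.

1. If brief expansion on a temperature-sensitive plasmid is enough, I will try C9 first, without a riboswitch that could cost insertions.

2. If C9 transformants fail or dwindle, I will use E137K alone, keeping glutamine 131, at about 20 times wild-type activity in E. coli. I will put it under both a tet promoter and a theophylline riboswitch. In Chlamydia I would begin here, since this combination survives passage and still transposes there.

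3. I will passage transformants under selection beside empty vector for at least the full production period. If they decline while transposon-only and transposase-only controls thrive, I will weaken translation or fall back to Q131R alone or wild type.

4. If there are two inducers, I will test each and both, because the riboswitch may merely dampen translation.

5. I will expand, induce, and sequence induced and uninduced samples. Retained plasmid can swamp the reads, so I will count unique transposon-chromosome junctions. Comparing independent transformants will help separate hotspots from clones that arose early.

6. I will pool independent inductions until unique sites plateau at adequate depth.

Nobody knows why hosts differ, and premature transposition is only the inferred cause of C9 failure. The passage test therefore gets the final say, however healthy my first transformant looks.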